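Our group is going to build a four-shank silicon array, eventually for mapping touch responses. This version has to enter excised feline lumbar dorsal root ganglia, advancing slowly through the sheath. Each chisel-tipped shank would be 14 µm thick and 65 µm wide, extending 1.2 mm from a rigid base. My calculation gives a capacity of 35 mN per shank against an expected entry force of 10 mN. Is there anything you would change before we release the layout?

I would make the shanks much thicker. Your 35 mN assumes a pinned tip, and thin shanks with that sort of margin often buckle or fracture on these ganglia, perhaps because the tip slides or the tissue gives way sideways. You also need all four to survive.

Recalculate each shank with a free tip, setting K = 2 instead of 0.7 in P = π²EI/(KL)². Here E is 169 GPa, L is the unsupported length, and I = wt³/12 for width w and thickness t. Your present shank comes out at about 4.3 mN, roughly an eighth of your figure.

Next, measure the penetration force using a single shank of the same width and tip that is too stiff to buckle. Expect something like 10–30 mN, rising with thickness.

Finally, choose a thickness that makes each shank's free-tip load at least three times that force. A force of 20 mN calls for about 34 µm, and 30 mN calls for about 39 µm. If the layout must go out before you can measure, specify 40 µm.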